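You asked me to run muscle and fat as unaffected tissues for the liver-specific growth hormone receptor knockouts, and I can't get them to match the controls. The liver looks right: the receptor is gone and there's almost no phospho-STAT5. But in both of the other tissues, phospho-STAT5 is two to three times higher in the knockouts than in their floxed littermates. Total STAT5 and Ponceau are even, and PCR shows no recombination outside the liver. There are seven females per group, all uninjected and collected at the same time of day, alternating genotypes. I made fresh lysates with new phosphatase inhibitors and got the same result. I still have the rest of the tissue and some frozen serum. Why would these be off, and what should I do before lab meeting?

Your result is probably real, and I was wrong to call those tissues unaffected. The liver makes most circulating IGF-1, which restrains pituitary growth hormone (GH) secretion. Deleting the liver receptor lowers IGF-1 and raises GH, so muscle and fat, with their receptors intact, get more stimulation. Your controls already cover the likely technical explanations, so I wouldn't repeat the blot.

Before lab meeting, run mouse IGF-1 and GH ELISAs on the serum. I expect much lower IGF-1 and higher GH. If serum is limited, prioritize IGF-1, using an assay that deals with its binding proteins. GH is pulsatile, so expect scatter, and don't let a few low values put you off. Thaw the serum once and aliquot it.

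If there is time, run qPCR for Socs2, Cish and Igf1 in the remaining tissue. Increases would support sustained GH signaling and help if the serum is inconclusive. If neither GH nor these targets are up, check tissue receptor levels and serum prolactin, which can also activate STAT5, particularly in fat near the mammary glands.

Show phospho-STAT5 over total STAT5 for each mouse, alongside the PCR, and present it as a likely consequence of lost feedback. The PCR is your evidence of liver specificity. If we later need causal proof, we can test whether IGF-1 replacement brings the signal down.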